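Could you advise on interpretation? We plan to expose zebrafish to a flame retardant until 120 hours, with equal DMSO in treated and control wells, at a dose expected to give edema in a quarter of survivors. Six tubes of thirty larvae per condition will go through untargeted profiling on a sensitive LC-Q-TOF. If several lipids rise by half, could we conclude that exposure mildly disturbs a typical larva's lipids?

Many would ask about the solvent, but your matched DMSO covers that. My concern is that each reading merges individuals in different states, and a total need not describe any of its parts. In plant roots, a ribosome assembly factor's overall cytosolic fluorescence can fall, for unknown reasons, even though its ribosome-bound share appears to grow.

Your normal-looking larvae may resemble controls. A tripling confined to the edematous quarter would then give exactly your rise of half, with the typical larva unchanged, so the conclusion wouldn't follow.

Use one scored larva per replicate, which can yield as many quality-filtered features as ten. That hasn't held in every lab, so pilot one, two and ten first. If coverage holds, extract each larva in 500 µL of 80% isopropanol, run 8–12 per condition with both phenotypes represented, and keep pooling for quality control.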